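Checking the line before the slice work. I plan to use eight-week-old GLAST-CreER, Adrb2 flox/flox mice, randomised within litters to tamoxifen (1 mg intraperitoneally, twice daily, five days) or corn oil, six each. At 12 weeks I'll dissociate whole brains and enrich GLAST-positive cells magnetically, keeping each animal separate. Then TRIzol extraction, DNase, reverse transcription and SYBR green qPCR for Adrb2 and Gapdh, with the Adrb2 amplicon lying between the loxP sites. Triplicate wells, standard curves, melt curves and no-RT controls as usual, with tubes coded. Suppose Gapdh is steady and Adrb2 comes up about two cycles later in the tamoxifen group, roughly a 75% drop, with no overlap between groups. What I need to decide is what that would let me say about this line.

Your oil group does not separate deletion from other effects of tamoxifen or activated Cre, so it is worth asking whether those could lower Adrb2. You give 10 mg in total, roughly 400 mg/kg, but then wait about 23 days. Tamoxifen and its active metabolites clear from mice over days, and CreER stops entering the nucleus as they go. Adrb2 mRNA turns over in hours, so a temporary suppression should have recovered. To mimic your result, an off-target effect would have to hold expression fourfold down weeks after dosing. That is much less likely than permanent excision of the very sequence you amplify. CreER protein itself is present in both groups.

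Adrb2 has no introns, so genomic DNA can give the same product as cDNA. Your DNase step and no-RT wells address this directly. If those wells come up at least five cycles after the tamoxifen samples, DNA contributes about 3% or less of their signal, which cannot materially alter a fourfold difference.

The remaining quarter is harder to assign. Magnetic enrichment carries over some other cells, and microglia express Adrb2 strongly, so even modest contamination could supply a good part of it. Unrecombined astrocytes could supply the rest. Similar carryover in both groups would make you underestimate the loss in astrocytes, and would not create it.

With efficiencies near 100%, you can say that tamoxifen induction reduces Adrb2 mRNA by about 75% in GLAST-enriched cells from whole brain, four weeks after dosing begins, consistent with efficient Cre-mediated deletion. That is sound validation for going ahead with the slices. Keep the claim at that level, since it does not measure the fraction of astrocytes recombined or the loss of receptor protein, and recombination in your slice region may differ from the whole-brain average.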